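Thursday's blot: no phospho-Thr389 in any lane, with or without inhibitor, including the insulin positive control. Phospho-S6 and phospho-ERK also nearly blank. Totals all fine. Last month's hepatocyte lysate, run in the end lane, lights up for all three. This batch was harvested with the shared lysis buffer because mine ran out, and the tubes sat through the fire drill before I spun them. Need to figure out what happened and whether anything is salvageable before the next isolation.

Most likely the samples were dephosphorylated after lysis. The old lysate clears the antibodies and transfer, the totals argue against degradation, and losing phospho-ERK too points away from failed insulin stimulation. My first suspect is missing or stale phosphatase inhibitors in the shared buffer, made worse by the wait. Unhealthy hepatocytes are a distant second.

Adding inhibitors now won't restore anything, so these lysates are only good for totals. Any unlysed frozen cells or spare plates from this isolation could still give me phospho data.

I'll ask what went into the shared buffer and when. To test it without spending an isolation, I can give any responsive line 100 nM insulin for 20 minutes, lyse in shared or fresh buffer, and process half of each immediately and half after a matching delay. Loss in both shared samples implicates the buffer, loss in both delayed samples the wait, and loss only in delayed shared buffer the combination. If all four are fine, I'll check viability and insulin response in the next prep first.

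For that harvest, I'll make my own buffer with 50 mM NaF, 10 mM β-glycerophosphate and 10 mM pyrophosphate, adding 1 mM activated orthovanadate and protease inhibitors on the day. I'll lyse on ice, spin cold and boil an aliquot in sample buffer immediately. One extra insulin well goes straight into hot SDS buffer as insurance.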